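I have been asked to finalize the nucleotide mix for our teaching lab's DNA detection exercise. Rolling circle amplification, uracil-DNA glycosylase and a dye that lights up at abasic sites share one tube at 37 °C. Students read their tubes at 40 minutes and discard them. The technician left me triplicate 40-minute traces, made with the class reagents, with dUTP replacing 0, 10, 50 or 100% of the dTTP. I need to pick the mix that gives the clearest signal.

Can I simply take the brightest mix? That would be unsafe if these traces were standing in for a much longer incubation. Uracil-rich mixes create dye sites quickly and lead for roughly 100 minutes, but over several hours, mixes below about 2% dUTP can overtake them, possibly because crowded dyes quench each other. A short pilot then points to the wrong recipe.

Our students read at 40 minutes, though, and the traces end at that same moment with the same reagents. I am extrapolating nothing. The crossover time is only a rough estimate, but even an unusually early crossing would already be reflected in these readings. Whatever happens later happens in the waste bin.

So the ordinary comparison is right. I will subtract the dUTP-free signal from each 40-minute value, average the triplicates and choose the highest, checking that its lead exceeds the scatter. I expect a high fraction to win, and if two are indistinguishable, either will do. That mix goes into the handout with no further runs.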